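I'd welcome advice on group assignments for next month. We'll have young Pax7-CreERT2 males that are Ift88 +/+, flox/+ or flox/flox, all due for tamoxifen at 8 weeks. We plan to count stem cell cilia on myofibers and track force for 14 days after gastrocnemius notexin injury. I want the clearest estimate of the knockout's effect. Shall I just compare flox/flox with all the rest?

Make three groups, with only the tamoxifen-treated, Cre-positive +/+ littermates serving as controls. Lumping the rest together assumes that one Ift88 copy does the work of two, and in these animals it doesn't. Heterozygotes have fewer ciliated stem cells and regain less strength than wild type, though they do better than knockouts. You would gain a bigger control group at the price of an artificially small effect. Show flox/+ as a partial-loss group, and if that leaves you short of controls, breed more +/+ males.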